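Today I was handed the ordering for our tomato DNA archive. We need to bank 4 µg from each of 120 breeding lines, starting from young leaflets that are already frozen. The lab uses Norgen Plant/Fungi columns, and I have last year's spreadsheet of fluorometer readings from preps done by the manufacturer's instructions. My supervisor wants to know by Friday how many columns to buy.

My order depends on yield per column, and those old readings all follow a 65°C lysis. In this CTAB kit, that step can lower recovery from young tomato leaves, possibly by freeing polysaccharides that interfere with binding. I would expect about half as much DNA again without it, so budgeting from the spreadsheet could mean needless repeat preps.

I will plan on lysing for ten minutes at about 25°C, with two or three inversions, and leave everything else alone. Since support for this is limited to one lab, I will first halve ten spare frozen powders by weight and run both temperatures. Five pairs could never reach two-sided significance at 0.05 in a signed-rank test. My fold change will be exp(mean(ln(unheated/heated))), using fluorometric yields. I also want intact DNA on a gel and A260/A230 around 2.0–2.2.

If that holds up, columns per line will be 4 µg divided by a cautious unheated yield, rounded up. I will multiply by 120 and add spares.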